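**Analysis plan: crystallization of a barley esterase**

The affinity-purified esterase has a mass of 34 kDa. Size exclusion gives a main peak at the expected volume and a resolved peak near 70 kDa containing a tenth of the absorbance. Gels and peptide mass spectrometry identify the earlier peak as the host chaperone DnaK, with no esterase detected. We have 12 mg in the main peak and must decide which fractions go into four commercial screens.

**Rationale.** A peak at twice the expected mass needs special handling when it is a slowly exchanging dimer of the target. In that circumstance, several days at 4 °C can turn a scarce dimer into the dominant form. One would age part of the batch, repeat the separation and screen each species immediately, since only one might crystallize, and only while fresh.

Here the earlier peak is DnaK and contains no esterase. The target elutes as one species, and storage cannot convert it into the material in the other peak. We will therefore treat that peak as an ordinary contaminant, with no ageing reserve or second set of screens.

**Steps.**

1. We will pool the main peak, omitting leading fractions that show DnaK on a gel.
2. We will concentrate the pool to about 10 mg/mL, if solubility permits, and set all four screens that day.
3. We will flash-freeze the surplus in small aliquots.
4. We will score drops regularly, optimize any hits and retain the plates for several months.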